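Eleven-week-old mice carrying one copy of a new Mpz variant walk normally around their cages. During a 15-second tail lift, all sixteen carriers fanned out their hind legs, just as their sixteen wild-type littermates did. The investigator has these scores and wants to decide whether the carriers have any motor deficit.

Let A(t) be the angle between the hindlimbs after t minutes of hanging. In most wild types, A stays wide through t = 6. With mild neuropathy, it can stay wide until t = 1 or 2, then gradually fall. At t = 0.25, the groups therefore look alike.

To separate them, extend t. With ethical approval, film six uninterrupted minutes, stopping for distress. Measure A blind at 1–2 and 4–5 minutes, and compare genotypes primarily on the later value. These windows rest on one model, so plot each minute too.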